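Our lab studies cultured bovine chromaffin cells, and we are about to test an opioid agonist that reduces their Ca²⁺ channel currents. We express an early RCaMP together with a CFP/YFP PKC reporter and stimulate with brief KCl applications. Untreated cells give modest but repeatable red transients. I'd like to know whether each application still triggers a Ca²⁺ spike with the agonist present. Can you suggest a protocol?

Prepare extra dishes expressing YC-Nano50 and RCaMP, without the PKC reporter, whose fluorophores match YC-Nano50's. Reduced entry could push real spikes below what RCaMP detects, given its roughly micromolar Kd. YC-Nano50 binds near 50 nM. RCaMP can miss spikes in H89-treated MIN6 cells, but that evidence is narrow, so these dishes are your check for chromaffin cells.

Give both preparations identical KCl applications, with and without agonist, plus buffer-only applications. Add agonist beforehand and maintain it through every rinse. After background subtraction, divide the yellow/cyan ratio and red intensity by their resting values. Once both follow every untreated stimulus, use YC-Nano50 to score both conditions, requiring reversible, stimulus-locked rises above the buffer response.

A response in YC-Nano50 alone means that spikes persist in the parallel cells and escape RCaMP. If both are flat, confirm that ionomycin can still raise the YC-Nano50 ratio, since the sensor might be saturated at rest. Saturation and buffering also mean that similar peaks need not represent equal spikes, so retain RCaMP for the larger ones.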